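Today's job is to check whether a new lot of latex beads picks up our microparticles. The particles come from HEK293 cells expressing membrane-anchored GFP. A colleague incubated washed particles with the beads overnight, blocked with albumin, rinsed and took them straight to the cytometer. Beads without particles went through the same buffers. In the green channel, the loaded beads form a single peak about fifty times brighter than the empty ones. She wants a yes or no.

Microparticles on latex with only empty beads for comparison make me pause briefly. That control is insufficient when antibody staining is used to claim a surface antigen. The antibody may adhere to the particles themselves, which empty beads cannot reveal, and I would then need the same stain on matching particles from antigen-negative cells.

But her samples went from blocking and rinsing straight to the instrument. No antibody was ever added. The green signal comes from GFP made by the cells, so there is no staining reagent to bind in the wrong place. She also only asks whether material from the preparation attached. Beads treated identically without that preparation are the right comparison.

I'll gate single beads by scatter so that clumps don't inflate the brightness, confirm that both tubes were acquired at the same settings, and record the two medians with an overlay. With peaks this far apart, my answer is yes: the new lot captures the fluorescent particle preparation, and she can go ahead and use it.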